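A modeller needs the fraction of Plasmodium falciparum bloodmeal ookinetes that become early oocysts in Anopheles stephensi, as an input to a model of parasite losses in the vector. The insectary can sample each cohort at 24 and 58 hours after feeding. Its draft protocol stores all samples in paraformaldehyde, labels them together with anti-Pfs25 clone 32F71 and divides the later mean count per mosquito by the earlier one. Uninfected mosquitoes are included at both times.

Each expected count equals the true number multiplied by its detection probability. The measured ratio therefore equals true conversion multiplied by oocyst detection divided by ookinete detection. Paraformaldehyde apparently drives ookinete detection by 32F71 towards zero, and fixed oocysts cannot be assumed to stain, so the ratio becomes meaningless. Uninfected controls have a true number of zero and reveal neither probability. Instead, count ookinetes in measured fractions of homogenate, air-dried and fixed in ice-cold acetone for two minutes, and scale to whole guts. Count oocysts on intact, unfixed guts. Verify both stains on known infected material before dividing.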